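When you treat a population, which cells actually get treated? Electroporate a plasmid into cultured mast cells, and many never take it up. They secrete as usual, so a measurement of the whole well understates what the introduced gene does. A day of antibiotic selection removes most of them and can uncover the effect.

Now deliver plasmids from the fluid-filled ventricle of an adult mouse brain. Almost none of the stem cells that form spheres in culture become labelled, even with a promoter active in them, probably because the route favours the ventricle's lining. In both cases, the readout comes partly or wholly from cells that the treatment missed.

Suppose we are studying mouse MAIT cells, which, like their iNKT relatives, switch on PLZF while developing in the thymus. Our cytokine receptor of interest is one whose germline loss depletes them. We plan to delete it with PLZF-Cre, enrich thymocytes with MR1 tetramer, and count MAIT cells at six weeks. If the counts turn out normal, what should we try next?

Again we would be inferring coverage from the design, although any cells left functional can hide an effect. Cre corresponds to the plasmid, undeleted thymocytes to the untransfected secretors, and the PLZF promoter to that reassuring promoter in the brain. We might wrongly decide that MAIT cells don't need the receptor themselves. But selecting the affected cells may not suffice here, since a protein can outlast its gene.

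For MAIT cells this is a suspicion. In iNKT cells, PLZF-Cre does delete Il2rb late and incompletely, leaving some receptor behind, which is probably why numbers, stages and subsets stay normal despite a severe germline defect. So next, find out when the protein goes. Genotype sorted cells at every stage, and compare receptor staining in deleted cells with stage-matched controls. If much remains, validate an earlier driver such as CD4-Cre alongside germline knockouts. Predict depletion only if most cells lose the receptor before they need it.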